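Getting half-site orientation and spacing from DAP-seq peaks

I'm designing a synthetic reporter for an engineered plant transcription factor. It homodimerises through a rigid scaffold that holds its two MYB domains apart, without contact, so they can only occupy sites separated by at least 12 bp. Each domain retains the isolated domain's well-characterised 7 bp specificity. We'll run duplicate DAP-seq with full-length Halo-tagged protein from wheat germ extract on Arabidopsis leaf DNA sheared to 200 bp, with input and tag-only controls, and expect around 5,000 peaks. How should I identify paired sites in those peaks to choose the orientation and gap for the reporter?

It depends first on whether the known 7 bp motif still describes each half of a paired site. Touching domains can alter each other's preferences, which would call for discovering a composite motif from scratch. Yours are held apart and keep their specificity, so scanning with the existing matrix is justified.

Next, could the pull-down manufacture pairs? HaloTag is monomeric, although immobilising it crowds proteins together, so neighbouring dimers might grab the same fragment. That would favour fragments with several sites, but it has no obvious way to favour one orientation at one gap. Wheat germ brings its own DNA-binding proteins, but they are untagged, and your tag-only sample covers their background. Leaf DNA brings methylation, which may hide some sites, again without selecting a particular spacing.

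What does affect the analysis is how few perfect pairs the genome offers. An exact 7-mer occurs roughly 15,000 times in Arabidopsis, depending on composition, so you expect only about one perfect pair for any given gap and orientation. Many peaks will therefore contain a single site or a strong site with a weaker partner. Allowing about one mismatch in the partner gives dozens of candidates per arrangement, and relaxing both halves gives hundreds. Your 200 bp fragments should comfortably span them.

I would take about 100 bp either side of each reproducible summit, anchor on the best matrix match, and scan both strands for partners at a permissive threshold. Count each pair once, tabulating direct, inverted and everted arrangements by edge-to-edge gap at single-base resolution. Compare those counts with identically scanned, composition-matched input regions anchored on equally good sites, correcting for the number of arrangements tested. Gaps below 12 bp give you a built-in baseline.

Build the reporter from two consensus half-sites in the orientation and gap most enriched in both replicates. With a rigid scaffold, I think it very likely that this ordinary spacing analysis will give you a usable answer.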